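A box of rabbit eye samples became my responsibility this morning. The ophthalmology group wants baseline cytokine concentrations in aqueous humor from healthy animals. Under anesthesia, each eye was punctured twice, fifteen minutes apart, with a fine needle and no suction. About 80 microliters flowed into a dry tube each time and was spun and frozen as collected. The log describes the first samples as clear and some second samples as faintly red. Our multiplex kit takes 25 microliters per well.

Two punctures without suction remind me of lymph node aspirates, where the clean-looking first sample can be the poorer choice. There, a trace of material is washed from the needle into a milliliter of buffer, and low recovery pushes proteins below detection. The second pass's first flush is then the default, on modest evidence.

Does that apply to this box? These tubes hold about 80 microliters of free fluid, frozen as collected. Nothing was flushed, and every well gets a measured volume of the specimen itself. There is no recovery problem for a second puncture to solve. Puncturing an eye also lets plasma proteins leak into the chamber, so a stronger second sample would misrepresent the baseline. I will use the first samples, as is usual.

1. I will match tubes to animals and check the log for traumatic first taps, deciding on exclusions before I see concentrations.
2. I will thaw the first samples once on ice, mix them, and spin briefly. The second samples will stay frozen and separate.
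3. I will load two 25 microliter wells per sample, with standards, blanks, and quality controls on each plate, and randomize sample positions.
4. I will pool leftover first-tap fluid to check spike recovery and dilution linearity, because aqueous humor contains far less protein than serum.
5. I will read concentrations from the standard curves and flag duplicates that disagree beyond the kit's tolerance. Values below quantification will be reported as such, without swapping in the second tap.
6. I will summarize each cytokine by its detection frequency and, where enough values are measurable, its median and range. The rabbit will be the unit of analysis, so two eyes will not count as independent animals.

Many cytokines may be low in a healthy eye. If the controls and spikes behave, I will report that as the baseline.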